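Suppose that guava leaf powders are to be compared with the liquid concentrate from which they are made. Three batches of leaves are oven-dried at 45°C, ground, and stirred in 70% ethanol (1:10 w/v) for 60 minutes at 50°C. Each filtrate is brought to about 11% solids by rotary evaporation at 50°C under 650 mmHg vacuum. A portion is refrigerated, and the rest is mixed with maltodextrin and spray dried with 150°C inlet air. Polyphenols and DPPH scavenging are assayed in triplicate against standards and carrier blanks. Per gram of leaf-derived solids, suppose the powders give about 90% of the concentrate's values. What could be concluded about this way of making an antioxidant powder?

The 150°C inlet air stands out, because every earlier step is kept at or below 50°C and polyphenols can degrade when heated. However, the inlet temperature is not the temperature of the product. Evaporation holds the droplets near the wet-bulb temperature, roughly 40 to 50°C, while most of their water leaves. The drying particles then warm toward the outlet temperature, typically somewhere around 70 to 90°C, and pass through the chamber in seconds. Maltodextrin also forms a glassy matrix that limits their exposure to oxygen. Extensive destruction would need much hotter or longer exposure, so a small loss is what one would expect, and the measured 90% agrees with that.

The comparison is also a fair one. Any losses during leaf drying, extraction or evaporation occur before the concentrate is divided, so both forms share them. Expressing the results per gram of leaf-derived solids removes the dilution by maltodextrin, and the carrier blanks account for any signal it contributes. The three leaf batches provide independent replication, while the triplicate assays show the precision of each measurement. Whether the 10% difference is distinguishable from ordinary variation depends on the spread of the three paired batch results, but retention is high either way.

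It could therefore be concluded that spray drying with maltodextrin under these conditions converts guava leaf concentrate into a powder while keeping about nine tenths of its measured polyphenol content and DPPH scavenging activity. A gram of finished powder will be less active than a gram of extract solids, in proportion to the carrier added. For example, equal weights of carrier and leaf solids would give about 45% of the activity per gram. This is an effective way to make an antioxidant powder, with only a modest loss at the drying step.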